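Dear colleague,

A rule drawn from conspicuous examples tends to reject modest ones, and its mistakes all land on the same kind of case.

Fly geneticists who excise a transposon often keep only lines whose PCR products reveal a deletion. But a line with a normal product can lack detectable protein, possibly because of a small regulatory change elsewhere. It takes staining to bring that mutant to light.

Similarly, mobile DNA elements sometimes take neighbouring sequence with them. Analysts who insist on a minimum length miss real passengers only a few bases long, which can be recognised by comparison with the parent element's flanks. In both fields, the rejects need a different test. Now consider your proposal.

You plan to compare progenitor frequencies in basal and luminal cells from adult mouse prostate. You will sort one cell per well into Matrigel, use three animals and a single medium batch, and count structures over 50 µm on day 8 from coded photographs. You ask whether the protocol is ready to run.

I would add something first. Your diameter cutoff corresponds to the detectable deletion and the minimum length, and a small clone to what they exclude. Whichever population makes smaller clones would seem poorer in progenitors. In mouse mammary cultures, scoring by sight loses about half the productive luminal wells. For prostate this is only a suspicion, and I cannot tell you its direction or size.

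Please establish a secondary colony assay that supports both prostate populations. After photography, dissociate and replate every well separately, even the apparently vacant ones, plating small clones entirely. For each population, tabulate your size score against colony formation. If the cutoff is sound, nearly all passing wells and almost no failing wells should yield colonies. Otherwise, take frequency from the replated wells, without borrowing the mammary correction. Either way, report how many wells were productive separately from how much each clone produced.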